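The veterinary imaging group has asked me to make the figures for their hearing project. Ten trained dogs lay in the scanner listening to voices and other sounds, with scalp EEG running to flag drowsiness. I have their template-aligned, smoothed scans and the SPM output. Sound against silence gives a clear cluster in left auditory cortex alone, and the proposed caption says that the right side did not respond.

I cannot use that caption until I know the right side had a chance to show a response. Those EEG wires could have dimmed the tissue beneath them. Unless a voxel exceeds 80% of the global mean in every volume of every dog, default SPM leaves it out of the group statistics, and my figure would show the same blank as for silent cortex.

The masks come first, then. I will view all ten and the group mask on the anatomy, work out the auditory fraction included, and look for matching shadows in the mean scans.

Should dim but usable cortex be missing, I will divide the across-dog mean image by each dog's own smoothed mean, skipping near-zero values, and multiply its volumes by that ratio. Both model levels then need refitting. This fix has thin support, so I will confirm coverage and regress the responses on attenuation. Remaining holes call for an explicit brain mask with a reduced intensity cutoff.

Only after comparing temporal signal-to-noise ratios will I test the two sides directly. Anything unrecoverable will be shaded as not assessable.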